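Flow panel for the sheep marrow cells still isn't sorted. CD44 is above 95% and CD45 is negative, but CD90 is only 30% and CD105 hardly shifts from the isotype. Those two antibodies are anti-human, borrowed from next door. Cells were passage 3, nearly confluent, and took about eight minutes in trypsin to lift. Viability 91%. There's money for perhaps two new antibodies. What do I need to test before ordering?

Test whether those two clones recognise sheep at all, since poor cross-reactivity is the likeliest problem. Look for published ovine staining with each, then titrate them on your cells alongside human MSCs harvested identically. Bright human cells with dim sheep cells point to species mismatch. If both are dim, suspect the antibodies, settings or harvest.

In the same run, compare eight minutes of trypsin with brief Accutase or EDTA on cultures at about 70% confluence, gating on live singlets. If staining recovers, change your harvest and save the money.

Otherwise, buy clones with demonstrated sheep reactivity, asking for trial aliquots first. CD90 can be variable in ovine MSCs, so 30% may be real. If no convincing CD105 exists, sheep-reactive CD29 or CD166 is a better purchase, backed by trilineage differentiation.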